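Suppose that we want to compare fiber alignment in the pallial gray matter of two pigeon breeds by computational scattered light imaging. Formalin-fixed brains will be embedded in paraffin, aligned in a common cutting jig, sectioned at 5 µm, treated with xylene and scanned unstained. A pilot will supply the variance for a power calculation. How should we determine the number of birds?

An inconsistent cutting plane is the obvious worry, but the jig controls it.

Less obviously, the specimen loses its embedding material before measurement. Because scattering depends on the refractive indices of both structure and medium, that loss can change sensitivity, and a pilot may end up estimating mostly noise.

Paraffin probably makes fibers more conspicuous. Removing it could therefore make both breeds appear equally disordered, and give a variance that says little about birds.

On the limited evidence available, brain sections scanned in paraffin give strong signal and both white and gray matter orientations. Xylene spares the white but obscures the gray, which staining only partly rescues. Whether pigeon pallium follows suit needs checking. Dry adjacent pilot sections below the wax's melting point and scan them untreated, at an exposure set on the waxed tissue. Then dewax one and rescan. If coherent pallial orientations recur in wax and fade afterward, calculate the sample size from between-bird variance in the paraffin scans, and image every bird at that stage.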